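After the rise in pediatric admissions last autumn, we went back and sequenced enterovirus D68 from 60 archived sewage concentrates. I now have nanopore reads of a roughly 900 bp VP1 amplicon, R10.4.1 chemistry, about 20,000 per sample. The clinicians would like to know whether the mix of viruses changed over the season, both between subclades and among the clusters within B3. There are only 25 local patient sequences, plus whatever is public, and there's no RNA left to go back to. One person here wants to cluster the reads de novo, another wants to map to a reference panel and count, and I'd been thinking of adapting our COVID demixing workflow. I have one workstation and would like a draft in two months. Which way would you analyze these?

I'd combine the first two ideas: infer haplotypes de novo, then count reads against them. Each read spans the amplicon, so you have linkage that COVID-style demixing discards, while a fixed panel would force unsampled clusters onto their nearest relatives. Demixing with one barcode per cluster could also shift abundance between close B3 clusters at any depth, because circulating viruses differ from their barcode and may share a neighbor's mutations.

Rebasecall with the super-accuracy model if you have raw signal and a GPU. Keep full-length reads above roughly Q15, trim primers and build consensuses per sample, for example with amplicon_sorter. Default clustering can merge close B3 variants, so split clusters on recurring linked substitutions. Remove chimeras, pool the haplotypes, and build an IQ-TREE phylogeny with patient and public sequences. Define groups there, then assign reads to individual haplotypes and sum by group, leaving ties between B3 clusters as unresolved B3 and starting with a 2% reporting floor.

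Spend the first two weeks on six samples plus simulated mixtures of real sequences, checking that this 900 bp actually separates the patient clusters. Merge those it cannot. Panel mapping makes a quick subclade cross-check, and is your fallback if haplotypes prove unstable.

Plot proportions by date and test for trend with samples as the replicates, since 20,000 reads may descend from a handful of molecules. Repeat without the weakest samples, using Ct values if you have them, and distrust abrupt flips between single haplotypes. This fits on one workstation and should leave three weeks for writing.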